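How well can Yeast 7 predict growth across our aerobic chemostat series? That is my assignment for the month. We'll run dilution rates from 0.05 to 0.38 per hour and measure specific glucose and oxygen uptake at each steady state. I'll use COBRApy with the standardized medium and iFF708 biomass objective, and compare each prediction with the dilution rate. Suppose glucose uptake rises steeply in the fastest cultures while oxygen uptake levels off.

I need both measurements as constraints, since glucose by itself would give me a straight line that real growth doesn't follow. But stopping there would leave the fastest cultures overpredicted. They would have the highest glucose-to-oxygen ratios, where Yeast 7 with this medium and objective gains excess growth from a high-flux loop through mitochondrial aspartate transport.

My first edit is therefore `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. That closes a single reaction and preserves the aspartate-glutamate exchanger. Next I'll apply each steady state's two uptake rates, maximize growth and plot the result against dilution rate. Growth itself stays unconstrained, as it is the thing I'm predicting. Set up this way, the model gives good correlation with measured growth, though I shouldn't expect every point to land exactly on the diagonal.

It would be tempting to read an overshoot as too little ATP maintenance, but the loop would survive that adjustment. Maintenance keeps its present value for now, and the block goes into every run from 0.05 to 0.38 per hour.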